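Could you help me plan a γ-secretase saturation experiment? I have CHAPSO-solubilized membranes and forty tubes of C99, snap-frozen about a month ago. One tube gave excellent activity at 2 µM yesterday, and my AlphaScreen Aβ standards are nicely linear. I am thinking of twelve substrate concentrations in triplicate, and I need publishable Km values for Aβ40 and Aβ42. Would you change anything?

I would change the substrate. Yesterday's result only tests saturation, and month-old C99 can perform well there while producing scattered or stepwise signals further down. Aggregation is the likely reason, and peptide standards will not reveal it. The evidence is limited to one laboratory, which makes your own check in step 4 important.

1. Above all, purify new C99 and start the assay right after elution, neutralization and quantification.
2. Have the membranes ready, preincubated at 37°C for two to three hours. Run at 0.25% CHAPSO for a period chosen from a time course, then read promptly.
3. Bring C99 below 5 nM for detection, or dilute less if Aβ would fall under about 0.25 nM. Either way, put the same C99 concentration in your standards.
4. Take several low-substrate reactions through serial dilutions. Multiply each result by its dilution factor and look for agreement within replicate error. Failure across all ranges calls for fresh substrate, as triplicates cannot fix it.
5. Fit accepted data to v = Vmax[S]/(Km + [S]), reporting separate apparent Km values for the two products.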